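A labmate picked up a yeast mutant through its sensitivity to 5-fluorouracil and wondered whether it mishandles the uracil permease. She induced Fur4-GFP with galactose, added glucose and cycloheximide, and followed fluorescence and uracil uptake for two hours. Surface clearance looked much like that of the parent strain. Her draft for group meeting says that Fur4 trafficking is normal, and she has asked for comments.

Most people would start with this same chase, but it supports only roughly normal internalization. Cycloheximide can suppress Fur4 recycling, so a mutant that usually sends the permease back to the surface may clear it on schedule.

She should repeat the comparison with parallel cultures given 40 µg/ml uracil, which permits return. If clearance lags with uracil while semilog plots of percent initial uptake have matching slopes in cycloheximide, increased recycling is likely. Normal surface ubiquitination would strengthen that reading, given that the triggers differ.

To see return directly, she should rely on promoter shutoff: about 90 minutes of galactose, 20 of glucose, then about 60 without carbon. She can then restore glucose with and without 0.1 mg/ml cycloheximide, checking images and uptake at 3, 10, 30 and 60 minutes against pre-starvation values. Recycling is read from the untreated culture. The block is established only in vps37Δ, so that strain belongs alongside hers. Until then, the slide should say that recycling is untested.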